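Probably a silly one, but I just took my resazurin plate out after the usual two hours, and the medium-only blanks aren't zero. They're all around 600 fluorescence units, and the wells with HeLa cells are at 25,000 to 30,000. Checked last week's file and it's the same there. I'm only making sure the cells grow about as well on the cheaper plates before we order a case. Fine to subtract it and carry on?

Yes, subtract the mean blank and carry on. Resazurin is slightly fluorescent and contains a trace of resorufin, so blanks are never zero. Yours are steady at about 2% of the signal, which is perfectly healthy.

Use each plate type's own blanks, and have a quick look at attachment and confluence under the microscope, since different plastics can change the fluorescence even when growth is identical. If the cells look alike and the readings are comparable, order the case.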